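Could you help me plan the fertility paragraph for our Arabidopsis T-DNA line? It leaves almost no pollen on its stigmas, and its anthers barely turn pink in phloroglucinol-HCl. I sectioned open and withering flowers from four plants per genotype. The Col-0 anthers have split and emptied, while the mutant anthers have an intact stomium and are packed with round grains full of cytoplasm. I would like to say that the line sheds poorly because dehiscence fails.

The usual approach reads pale staining as failed dehiscence, which goes wrong when nobody has examined the anthers, since pale ones can keep their lignin and open normally while their pollen aborts. Your sections already show closed anthers with full grains inside, so go ahead with your conclusion. Lead with those sections beside Col-0, and state that failed dehiscence limits pollen release. Then report the weak staining as suggesting altered lignin content or composition, because phloroglucinol mainly detects coniferaldehyde residues. This paragraph needs no further experiment.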